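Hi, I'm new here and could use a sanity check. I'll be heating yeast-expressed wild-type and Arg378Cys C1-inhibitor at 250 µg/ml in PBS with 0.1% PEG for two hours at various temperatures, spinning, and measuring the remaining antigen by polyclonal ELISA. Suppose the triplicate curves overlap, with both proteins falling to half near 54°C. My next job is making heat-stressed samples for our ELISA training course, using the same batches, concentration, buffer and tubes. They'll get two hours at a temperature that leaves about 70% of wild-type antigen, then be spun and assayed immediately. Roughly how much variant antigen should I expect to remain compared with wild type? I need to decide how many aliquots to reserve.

The protein starts out soluble at 250 µg/ml, and over two hours of heating some stays native, some may become latent or form small polymers, and some aggregates enough to pellet. A little may stick to the tube. The spin discards the large material, and the ELISA counts whatever remains according to how well the antibodies recognise it. So I'm predicting soluble, detectable antigen, which needn't mean active inhibitor.

Could the variant divide differently among those fates? Its extra cysteine could form disulfide-linked dimers, and a polyclonal ELISA could hide a difference in folding or soluble polymer content. That would matter if the course measured activity or monomer. But it uses the same readout as the overlapping curves, so any such effects are already included. The same goes for yeast glycosylation and losses to the plastic, since the batches, buffer and tubes are unchanged.

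Next I wonder whether agreement at 54°C carries over to milder heating. A shared midpoint alone wouldn't settle that, because the slopes could differ, but here the whole curves overlap, and the 70% point lies along them. Concentration and heating time also match, so I'm not extrapolating the aggregation kinetics. A small temperature error on the slope could move recovery away from 70%, though it would move both proteins together.

After the spin, the supernatants go straight into the assay, leaving no storage or thawing step in which the variant could behave differently. I can't find a loss that the first experiment wouldn't already have measured.

Expect about 70% of the variant's unheated antigen to remain, essentially the same as wild type. Provided the curves overlap as described, I'm confident of that within ordinary assay scatter. Reserve the same number of aliquots for each protein.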